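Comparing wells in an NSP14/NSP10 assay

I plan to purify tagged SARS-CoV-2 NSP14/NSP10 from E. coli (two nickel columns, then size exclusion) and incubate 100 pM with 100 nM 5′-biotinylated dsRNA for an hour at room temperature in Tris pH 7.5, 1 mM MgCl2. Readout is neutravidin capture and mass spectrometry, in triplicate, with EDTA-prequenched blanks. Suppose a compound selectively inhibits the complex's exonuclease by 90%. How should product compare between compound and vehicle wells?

Compound wells should contain about 10% as much product as vehicle wells after subtracting the EDTA blanks, provided the vehicle reaction stays roughly linear over the hour. If it uses up much of the RNA, the gap will narrow.

A co-purifying E. coli nuclease would add product that the compound cannot suppress, but very little should be present. After three columns and dilution to 100 pM complex, even a 0.1% contaminant would be only about 0.1 pM. It would need to be roughly a hundred times faster than NSP14/NSP10 on duplex RNA, and yield the same product mass, just to contribute a tenth of the signal. Expect a roughly tenfold drop.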